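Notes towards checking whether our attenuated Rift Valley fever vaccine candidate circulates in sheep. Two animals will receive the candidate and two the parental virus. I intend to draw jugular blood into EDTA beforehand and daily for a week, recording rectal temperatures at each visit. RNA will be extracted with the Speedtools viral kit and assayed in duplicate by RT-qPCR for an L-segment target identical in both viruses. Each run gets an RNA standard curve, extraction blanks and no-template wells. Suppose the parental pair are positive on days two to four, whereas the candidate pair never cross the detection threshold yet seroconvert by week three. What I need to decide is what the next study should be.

If the candidate later proved to circulate after all, where would this study have missed it? One step your controls cannot see is what happens inside each blood extract. Haem or other carryover could inhibit the reaction while the clean standards and blanks behaved perfectly. But the parental samples contain the same matrix, pass through the same kit and amplify the same target. To hide comparable viraemia, inhibition would have to be severe in both candidate animals on every relevant day while sparing the parental pair. That is very unlikely after silica purification. Mild inhibition could conceal only a signal already near the detection limit, and spiking a few stored extracts would check that.

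The other blind spot is the time between bleeds. The candidate might appear for a few hours, or only after day seven. Daily sampling comfortably caught the parental window, however, and a delayed, substantial viraemia from an attenuated virus is unlikely. Brief, low-level circulation remains possible, so the claim should be no detectable viral RNA in blood. Seroconversion shows that the animals received an immunogenic dose, although it does not itself prove replication or protection.

I would take the result as it reads: the candidate is immunogenic and circulates far less than its parent, if at all, in these two sheep. The next study should be a larger vaccination and protection trial under the appropriate containment, with mock-vaccinated controls. Keep the daily bleeds and temperatures after vaccination, measure neutralising antibody before challenge, and use post-challenge viraemia, fever and liver enzymes as endpoints. Include an internal extraction control and establish the detection limit in sheep blood so the negatives carry a number. If the candidate protects, move on to safety in pregnant ewes, because undetectable viraemia does not guarantee that the placenta and fetus are spared.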